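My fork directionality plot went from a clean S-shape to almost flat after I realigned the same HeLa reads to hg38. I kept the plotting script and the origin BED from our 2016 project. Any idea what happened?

Your origin BED is most likely still in hg19 coordinates. Against hg38 alignments, the origins are displaced by different amounts across the genome, so averaging around them washes out the S-shape. Most chromosome names match between builds, so the script wouldn't complain.

Confirm the old build from your project notes or BAM header, then convert the BED with UCSC liftOver and the hg19ToHg38 chain. Check that few origins are lost, update any blacklist and chromosome sizes file, and replot. If many fail to convert, call initiation zones afresh from the hg38 data, for example with OKseqHMM if these are OK-seq reads.

The quickest test is to view a few megabases of the new directionality track in IGV alongside the BED. Strong transitions that miss your origins point to the coordinates. If the track itself is flat, check the strand splitting: counting both mates of paired reads by their own orientation cancels the signal, so use read 1 only. If the track is empty or patchy, look for mismatched chromosome names (chr1 versus 1) or a mapping quality cutoff unsuited to the new aligner.

Once the curve is back, put the genome build in the BED filename so it can't catch the next person.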